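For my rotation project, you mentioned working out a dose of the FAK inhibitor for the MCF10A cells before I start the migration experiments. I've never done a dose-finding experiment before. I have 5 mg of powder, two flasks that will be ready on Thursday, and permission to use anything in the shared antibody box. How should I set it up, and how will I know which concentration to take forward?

Run a dilution series and take forward the lowest concentration that cuts FAK Y397 phosphorylation by about 80% while leaving the cells healthy.

Before Thursday, check the box for FAK pY397, total FAK and matching secondaries. Don't substitute phospho-ERK, which can fall, stay flat or even rise with a working FAK inhibitor. The direction varies between systems, so if you add it as an extra, check it in your cells at both 1 and 24 hours. Make a 10 mM inhibitor stock in DMSO: for 5 mg, the volume in µL is 500,000 divided by the molecular weight on the vial. Check the solubility, spin the powder down, dissolve it and freeze small aliquots.

On Thursday, keep one flask going and use the other to seed a 12-well plate at 200,000 cells per well and a 96-well plate at 15,000. When nearly confluent, treat with 0, 0.01, 0.03, 0.1, 0.3, 1, 3 and 10 µM, all at 0.1% DMSO. Use your planned migration medium, since serum and EGF can shift the response.

After one hour, lyse the 12-well plate on ice in RIPA with protease and phosphatase inhibitors. Blot 15 µg per lane, blocking in BSA, and plot pY397 over total FAK. At 24 hours, stain triplicate 96-well cultures with Hoechst and propidium iodide, looking for over 90% viability and counts near the DMSO control.

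Repeat twice around the best dose, adding a 24-hour lysate to confirm inhibition lasts. Many FAK inhibitors work at 0.1 to 1 µM. If yours needs 10, off-target effects become likelier, so confirm with a second inhibitor.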